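A plant glycoengineer would naturally assume that when a probe for the starting sugar chain stops binding, all of it has become the desired fucose-bearing product. But chains missing the sugar that the probe recognises also fail to bind, and some enzymes leave plenty of those. The lost signal flatters the conversion.

My other reading concerns dilute microbial cultures that consume benzene and make nitrite. Nitrite can pile up before any benzene disappears, probably because other microbes are feeding on vitamins in the medium. In both cases, a number with several sources gets booked to just one.

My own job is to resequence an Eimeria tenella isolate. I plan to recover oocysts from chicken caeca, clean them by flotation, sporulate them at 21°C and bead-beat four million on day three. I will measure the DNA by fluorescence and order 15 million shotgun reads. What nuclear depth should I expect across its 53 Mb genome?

I was about to divide all the sequenced bases by the parasite's genome size. Yet the dye and the sequencer are as indifferent to origin as the nitrite assay. Chicken and bacterial DNA probably survives cleaning, and would be counted as product just as the incomplete sugar chains are. My estimate would be far too high, with a generous yield encouraging the mistake.

The analogies cannot give me the size or the cure. For this parasite, on limited evidence, day-three DNA can give less than 1×, whereas five weeks of storage gives roughly 9×, probably because the contaminants decay. Most of that gain comes well after sporulation.

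I will therefore keep the cleaned oocysts agitated in 2% potassium dichromate at 21°C until week five, then wash and extract. Waiting carries no real organellar penalty, since organelles make up only about 6% of parasite DNA. I will treat a yield far above 2 µg as suspect, and budget for 9× until a shallow pilot gives me the mapped fraction.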